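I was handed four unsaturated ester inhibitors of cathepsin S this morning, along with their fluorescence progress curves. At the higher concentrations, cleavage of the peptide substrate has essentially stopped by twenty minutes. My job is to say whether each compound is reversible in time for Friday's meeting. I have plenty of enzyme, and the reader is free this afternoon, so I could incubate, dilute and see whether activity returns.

Twenty minutes only tells me when the enzyme stops working. With electrophiles this mild, permanent attachment could take hours longer, so activity returning this afternoon would settle nothing. I'll preincubate for 1 hour and for 12, then dilute each mixture 100-fold into substrate. Each needs its own equally old vehicle tube, or overnight decay will pass for inhibition. I'll divide final rates by those controls. If that fraction stays substantial and unchanged, I can write "reversible over 12 hours". If it sinks towards zero, my provisional call is slow irreversible inactivation.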